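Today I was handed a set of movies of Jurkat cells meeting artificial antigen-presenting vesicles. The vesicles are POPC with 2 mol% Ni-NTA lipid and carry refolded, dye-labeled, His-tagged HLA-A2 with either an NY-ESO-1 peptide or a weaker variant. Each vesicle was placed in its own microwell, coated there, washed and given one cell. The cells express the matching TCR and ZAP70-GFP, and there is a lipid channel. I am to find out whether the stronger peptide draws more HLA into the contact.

My first question is whether anything besides the cell could have gathered the HLA. Refolded, labeled class I protein can bind itself across two touching vesicles, making patches that need no receptor. In a crowded suspension, I would have to measure that baseline and keep those patches out of my regions.

These vesicles were coated and imaged one per well, though. None ever faced a second coated membrane, so such patches could not form. I can use the ordinary analysis without adding a vesicle-pair experiment.

I will subtract background, take the mean HLA intensity at the cell contact, and divide it by the mean on the same vesicle's free membrane. Only one surface carries labeled HLA, so an even coat gives 1. The same ratio in the lipid channel will flag folds or focus problems.

Then I will compare the peptides at matched times after contact and similar coat brightness, summarizing by independent preparation. If the stronger peptide gives both greater enrichment and more ZAP70 recruitment, I will read that as peptide-dependent recognition.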